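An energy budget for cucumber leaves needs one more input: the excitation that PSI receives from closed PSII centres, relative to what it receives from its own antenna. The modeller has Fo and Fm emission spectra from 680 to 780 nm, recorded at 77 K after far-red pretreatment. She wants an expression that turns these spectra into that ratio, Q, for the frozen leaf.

Evaluate Q where R = Fv/Fm is lowest, near 750 nm, after fitting the direct PSII emission that remains there. The reason follows from what reaches the detector.

Write Fm = D + T + I, for direct PSII light, PSI light excited by transfer, and intrinsic PSI light. Assume that I stays constant, while D and T share the variable fraction R690 of pure PSII. Then Fv = R690(D + T). Defining γ = D/Fm gives

T/Fm = R/R690 − γ and I/Fm = 1 − R/R690,

so Q = T/I = (R/R690 − γ)/(1 − R/R690).

Omitting γ credits D to transfer. If R/R690 were 0.40 and γ were 0.15, Q would appear to be 0.67 instead of 0.42.

Because D declines slowly, approximate it as a + bλ. With RI as pure PSI's wavelength-independent Fv/Fm,

R(λ) = RI + (R690 − RI)(a + bλ)/Fm(λ).

As the PSI band collapses, the last term grows again, producing a trough where contamination is least. Fit a, b and RI over 730–780 nm using the measured Fm, then take γ = (a + bλ)/Fm. The straight tail is an assumption, so repeat with a gently curved one and carry both Q values forward.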